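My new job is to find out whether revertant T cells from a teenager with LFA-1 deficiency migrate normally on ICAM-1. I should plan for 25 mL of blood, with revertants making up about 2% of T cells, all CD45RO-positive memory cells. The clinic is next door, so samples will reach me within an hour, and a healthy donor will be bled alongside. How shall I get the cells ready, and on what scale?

I would normally fret about motility suffering in transit, but an hour's delay is too short to trouble me.

What does need thought is that I want one small, specialised part of a mixed sample. If I bulk up such a sample, I select for the ability to multiply, which needn't go with the property I care about. Any part that stands still gets buried under the offspring of the rest.

My instinct says that repaired cells should grow best, but in this disease the limited evidence points the other way. Revertant memory cells can stay undivided after CD3/CD28 or PHA, while deficient cells proliferate normally. Perhaps long expansion in the patient leaves them terminally differentiated, though that hasn't been shown. Of every 100 starting cells, my 2 would remain 2 while the other 98 became 9,800 in a 100-fold expansion. I would be filming deficient cells, and might conclude that reversion does nothing for migration.

Since a line would probably hold almost no revertants, I'll fit the assay to what the blood provides. I'll sort uncultured positive and negative memory T cells, using an antibody that neither blocks nor activates LFA-1, and treat the donor's matching subset identically. Tracking single cells in small ICAM-1-coated chambers should need only a few thousand per condition. If the yield is short, I'll drop conditions or wait for another draw, because I can't rely on sorted revertants multiplying either.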